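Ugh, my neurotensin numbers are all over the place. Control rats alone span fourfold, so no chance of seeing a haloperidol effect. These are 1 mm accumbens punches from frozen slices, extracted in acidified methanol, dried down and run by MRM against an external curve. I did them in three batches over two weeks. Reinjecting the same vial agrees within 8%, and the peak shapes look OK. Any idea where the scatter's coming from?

Probably from uncorrected sample preparation, since reinjection only tests the instrument. In order, I'd suspect:

1. Recovery and suppression vary. Add heavy neurotensin with the extraction solvent and to the calibrators, then quantify by ratio. Use low-bind tubes and avoid complete drying.
2. Punch placement or size varies. Neurotensin is richer in shell than core, so fix the level, photograph the holes and normalise to pellet protein.
3. Punches thaw and degrade. Keep them frozen until they reach cold solvent.

First plot your controls by batch, as steps implicate preparation or calibration. Then process six aliquots of one homogenate. Wide scatter points to the method, while agreement points to sampling or the animals, in which case pool bilateral punches. For the haloperidol comparison, balance groups across batches and include a pooled QC.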